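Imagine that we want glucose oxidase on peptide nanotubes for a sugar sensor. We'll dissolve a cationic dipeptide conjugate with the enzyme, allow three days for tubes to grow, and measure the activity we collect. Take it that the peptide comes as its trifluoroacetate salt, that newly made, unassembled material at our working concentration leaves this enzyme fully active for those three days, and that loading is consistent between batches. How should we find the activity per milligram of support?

Now, there are systems where I would stop you at the mixing step. Fresh solutions of some cationic dipeptide conjugates inhibit bacterial RubisCO, so growing tubes around it gives poor, erratic activity. Free monomer is probably responsible, although residual trifluoroacetic acid could be. For that enzyme, you make the tubes, spin them out, and load them afterward.

But look at what we were given. Our oxidase stays fully active in newly made peptide, with its counterion, for the entire exposure. That covers both suspects. Tolerance of an old powder would be less convincing, since old powder can already contain tubes. And our loading is reproducible, so separate assembly would only add work.

Here is what we do. First, dissolve the peptide at its working concentration in assembly buffer, finishing any sonication before the protein goes in. Second, add a known amount of oxidase straight away. Set up replicates, along with enzyme in buffer alone as a reference. Third, leave everything for the three days at the same temperature.

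Fourth, pellet the tubes, save the supernatant, and resuspend the pellet in a known volume. Spin a portion of the reference too, because a hard spin can bring down free protein, and we don't want to count that as bound.

Fifth, assay the suspension, the supernatant, and the unspun reference at the same glucose concentration and aeration, using initial rates. The supernatant tells you what escaped capture, and the reference tells you what you had to begin with.

Finally, measure how much peptide is in the pellet and divide the total bound activity by that mass. If you also want fractional recovery, divide total bound activity by total reference activity. For this sensor, we go ahead and grow the tubes with the enzyme present.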